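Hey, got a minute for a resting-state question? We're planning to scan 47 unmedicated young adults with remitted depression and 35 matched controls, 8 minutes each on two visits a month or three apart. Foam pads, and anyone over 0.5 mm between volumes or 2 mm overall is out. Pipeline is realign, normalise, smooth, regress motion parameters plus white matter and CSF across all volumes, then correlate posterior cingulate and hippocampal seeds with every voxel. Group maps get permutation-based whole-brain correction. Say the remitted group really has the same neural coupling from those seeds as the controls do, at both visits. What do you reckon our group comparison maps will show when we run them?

Most likely nothing will survive correction at either visit. Both groups should show the familiar posterior cingulate and hippocampal networks, and the unthresholded difference maps will have scattered blobs that mostly change between visits.

Head motion is the thing I'd think about, since even small movements can bias connectivity and regression doesn't remove it all. To create a group effect, though, it would have to differ systematically between groups after your exclusions. These are unmedicated young adults in remission with matched controls, so there's little reason to expect much difference. You're also padding heads, dropping anyone with a jump over 0.5 mm, and regressing motion, white matter and CSF. What remains should mostly add similar noise to both groups. Report mean framewise displacement by group as usual.

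With family-wise correction at 0.05, each corrected comparison has about a 5% chance of a false positive. Across two seeds and two visits, that's up to roughly one chance in five of a stray cluster somewhere, but I wouldn't expect it to recur at the other visit.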